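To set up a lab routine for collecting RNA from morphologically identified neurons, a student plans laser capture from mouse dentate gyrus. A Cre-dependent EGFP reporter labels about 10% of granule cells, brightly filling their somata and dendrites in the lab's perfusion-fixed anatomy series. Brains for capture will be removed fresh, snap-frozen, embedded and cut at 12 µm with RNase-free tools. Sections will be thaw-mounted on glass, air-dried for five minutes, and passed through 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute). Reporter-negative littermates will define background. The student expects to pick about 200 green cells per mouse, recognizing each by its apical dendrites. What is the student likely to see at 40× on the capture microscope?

The RNA handling is sensible, and labelling one granule cell in ten should normally make individual cells distinguishable. Sectioning at 12 µm will truncate many dendrites, but suitably oriented cells should retain a proximal apical segment, and only 200 are needed. Reporter-negative littermates adequately address autofluorescence.

The evidence that the cells will be bright, however, comes from perfusion-fixed tissue, where EGFP was crosslinked in place before cutting. A reporter that fills somata and dendrites is presumably soluble, and nothing anchors it in the capture tissue. Freezing damages membranes, and a 12 µm section cuts open most granule cell bodies, which are about 10 µm across. On thaw-mounting, EGFP can diffuse a cell diameter within seconds, well before the section dries.

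Could the ethanol preserve the pattern? It precipitates protein, but arrives after that redistribution. The 75% bath may wash out more EGFP, and full dehydration and xylene tend to quench what remains. Gentler solvents would therefore not restore the outlines, nor would an antibody against protein that has already moved.

At 40×, the student is likely to see a recognizable granule cell layer with weak, diffuse fluorescence or none, looking much like the negative littermates. An occasional soma may retain some signal, but 200 green cells identifiable by their dendrites is an unrealistic expectation.

Because selection depends on morphology, the reporter needs immobilizing before freezing. I would recommend brief, light paraformaldehyde perfusion, RNase-free cryoprotection, minimal solvent exposure and an extraction designed for crosslinked tissue. Fixation puts RNA yield and quality at risk, so before adopting the routine, the student should use one reporter-positive mouse to confirm both that dendrites remain visible under capture conditions and that the captured RNA supports the intended assay.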